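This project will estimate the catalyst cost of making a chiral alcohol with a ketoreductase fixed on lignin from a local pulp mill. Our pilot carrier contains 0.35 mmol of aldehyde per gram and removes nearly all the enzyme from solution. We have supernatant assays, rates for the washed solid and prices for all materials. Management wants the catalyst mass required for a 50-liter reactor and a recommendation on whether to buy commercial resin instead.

Surface chemistry will be settled before costing. Lightly functionalized lignin can capture an enzyme while leaving little of it active, probably through contact with the hydrophobic backbone. Costing only the pilot material could overstate the required mass by an order of magnitude, whereas equating binding with activity would understate it.

We will prepare lignin with about 1.5 mmol/g of aldehyde and compare it with the pilot at 5 mg protein per gram and equal contact time. The benefit of higher density is thinly documented, so it needs confirming for this enzyme.

Carrier reduced with sodium borohydride before enzyme addition will reveal background adsorption. If this control binds strongly and recovery remains poor, we will also evaluate polyethyleneimine-coated lignin.

The candidate with the most activity per gram of washed solid will enter the model. Catalyst mass will equal required activity divided by measured activity per gram under process conditions. Cost per batch will equal that mass times preparation cost per gram, including enzyme, divided by the demonstrated number of uses. Even improved lignin may sacrifice four-fifths or more of the activity, so resin will be assayed and costed identically.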